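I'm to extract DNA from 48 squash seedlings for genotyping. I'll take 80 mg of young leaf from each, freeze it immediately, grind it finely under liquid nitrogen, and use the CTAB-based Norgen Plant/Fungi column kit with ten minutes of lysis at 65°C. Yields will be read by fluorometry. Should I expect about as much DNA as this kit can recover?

Degradation before lysis is the usual fear, but these leaves stay frozen until they meet the buffer.

I'm less comfortable that one step is being forced with nothing milder for comparison. Extra drive also feeds unwanted processes, so useful output can turn downward. Vessel networks grown on chips are like this: more tumour-conditioned medium makes them more tumour-like, until, probably overstimulated, they stop carrying fluid reliably.

My drive is heat, and my output is whatever DNA the column catches. Heat may dissolve mucilage that hinders binding, though that is unproven. I could get a modest yield and mistake it for the kit's limit.

For young squash leaves in this kit, 65°C does lower recovery, to roughly a third of the unheated yield. So I'll add 500 µL Lysis Buffer L and 1 µL RNase A, vortex for 20 seconds, and leave the tubes at about 25°C for ten minutes, inverting twice. After finishing as usual, I'll dilute each eluate from its own reading.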